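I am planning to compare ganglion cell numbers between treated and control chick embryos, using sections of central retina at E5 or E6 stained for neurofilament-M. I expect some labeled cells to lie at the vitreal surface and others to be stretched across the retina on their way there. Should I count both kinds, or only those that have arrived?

Your E5–E6 window is when neurofilament-M in central retina also labels cells with amacrine, horizontal, bipolar or photoreceptor markers. Neither counting rule will isolate ganglion cells, because amacrine and horizontal precursors migrate vitreally too. Report either total as mixed neuronal precursors and young neurons. Switching to RA4 would give you a mixture as well.

The first alternative to try is Islet1 (1:50) with Prox1 (1:5,000). Count cells that have Islet1 and lack Prox1, which leaves out horizontal cells. Since this estimate has not been validated, check in every group that Islet1 does not overlap with AP2α, a marker of many amacrine and some horizontal cells. Compare only sections from the same Hamburger–Hamilton stage and retinal position.

The earliest cholinergic amacrine cells slip through that check, as they carry Islet1 without Prox1 or AP2α. They also lack Brn3a. If you collect at E6, or your treatment speeds development, exclude choline acetyltransferase-positive cells too, or cross-check the count with Brn3a.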